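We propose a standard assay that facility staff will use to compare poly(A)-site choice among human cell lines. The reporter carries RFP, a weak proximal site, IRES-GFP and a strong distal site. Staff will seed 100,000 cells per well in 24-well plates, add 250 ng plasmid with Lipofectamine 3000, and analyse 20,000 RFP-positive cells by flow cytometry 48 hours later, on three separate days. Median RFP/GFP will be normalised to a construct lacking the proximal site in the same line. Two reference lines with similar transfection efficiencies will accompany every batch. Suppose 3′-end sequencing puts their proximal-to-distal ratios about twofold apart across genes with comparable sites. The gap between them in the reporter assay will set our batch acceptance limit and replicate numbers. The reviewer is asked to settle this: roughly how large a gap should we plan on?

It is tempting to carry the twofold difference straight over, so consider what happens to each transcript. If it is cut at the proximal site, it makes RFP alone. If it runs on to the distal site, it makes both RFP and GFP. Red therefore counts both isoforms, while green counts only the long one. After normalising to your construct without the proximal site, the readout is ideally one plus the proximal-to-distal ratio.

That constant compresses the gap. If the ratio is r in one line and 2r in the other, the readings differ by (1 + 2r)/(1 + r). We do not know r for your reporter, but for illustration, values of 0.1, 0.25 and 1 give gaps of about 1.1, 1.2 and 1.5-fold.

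A ratio of 10 would give about 1.9, and even a weak site can dominate when it is transcribed first, so these examples cannot supply a forecast.

Consider also what your controls establish. Matched transfection efficiency addresses delivery, and the construct without a proximal site addresses translation and fluorescence. Neither shows that plasmid transcripts are processed like those from the chromosomes you sequenced. The assay could be precise and still miss the property you want to compare.

Whether it does miss it cannot be read from the design, and had to be tested experimentally. Transiently transfected poly(A)-site reporters can show little difference between lines whose own genes clearly differ, and genomic integration can bring the difference back. The cause remains uncertain, and extra replicates will not enlarge a masked gap.

Expect well below twofold as written, possibly nothing you can detect. Make the standard assay an integrated one, with three independent piggyBac pools per construct in each line and about two weeks of selection. The evidence is too narrow to promise twofold even then. Run the reference pools on three separate days, confirm that they rank the lines as the sequencing does, and only then fix the acceptance limit and replicate numbers from the observed gap and its variation.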